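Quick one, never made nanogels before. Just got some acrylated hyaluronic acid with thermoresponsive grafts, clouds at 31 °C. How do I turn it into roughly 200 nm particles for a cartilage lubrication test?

Warm it so the grafts assemble into particles, then crosslink the acrylates to lock them. These are reasonable starting conditions:

- Dissolve at 1 mg/mL in cold PBS overnight, then add 0.05% w/v LAP photoinitiator in dim light.
- Purge with nitrogen, hold at 40 °C for 15 minutes and check by DLS. Dilute or heat faster for smaller particles, and concentrate for larger ones.
- Irradiate while warm at 365 or 405 nm, around 10 mW/cm² for 5 to 10 minutes.
- Recheck at 20 °C, where crosslinked particles swell but persist, then dialyse.

Without a lamp, use a dithiol overnight at 40 °C and pH 8, with one thiol per acrylate. Measure the final size in your lubrication medium at test temperature, and include uncrosslinked polymer as a control.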